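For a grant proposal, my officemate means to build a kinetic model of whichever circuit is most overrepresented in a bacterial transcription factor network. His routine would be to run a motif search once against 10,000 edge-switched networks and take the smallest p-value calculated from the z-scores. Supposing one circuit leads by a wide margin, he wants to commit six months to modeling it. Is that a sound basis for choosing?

That margin is too weak a basis. In this kind of network, another run can move such p-values by many orders of magnitude. Significance can also change between count and concentration, the count divided by all connected subgraphs of matching size.

He should run the degree-preserving randomization with four seeds, 10,000 networks each, and tabulate every candidate's spread under both statistics, clearly labeled. He should then decide which statistic suits his biological question, put both ranges in the proposal, and spend the six months on a circuit that all four runs support on that statistic.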